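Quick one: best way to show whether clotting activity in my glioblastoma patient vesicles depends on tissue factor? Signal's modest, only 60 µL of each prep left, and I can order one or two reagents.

Use a function-blocking anti-human tissue factor antibody, such as clone HTF-1, and make your second purchase a matched isotype control. Choose azide-free versions if available.

Preincubate the vesicles with either antibody at about 10 µg/mL for 15 to 30 minutes at room temperature, then run your existing assay. Duplicates of both conditions at 10 µL per well use 40 µL, leaving a little for a repeat. Avoid diluting an already modest signal. First confirm the block on dilute recombinant human tissue factor, and include a buffer-only blank to define background.

A longer lag or clotting time with the blocker, but not the isotype, shows tissue factor dependence. Peak thrombin may fall less, because vesicle phospholipid still supports clotting. If your blank clots almost as quickly as the samples, contact activation may be masking the effect. In that case, spend the second purchase on corn trypsin inhibitor, used at about 50 µg/mL of plasma, and borrow the isotype.

Active-site-inhibited factor VIIa is a good alternative if the antibody is hard to get. Factor VII-deficient plasma is less conclusive, since traces of factor VII can sustain activity. If the signal is too weak in plasma, a factor Xa generation assay with the same antibody pair is a sensitive fallback, provided you can borrow factors VIIa and X and a substrate. For thrombin curves too late and scattered to compare, you could instead pretreat the plasma with antibodies against tissue factor pathway inhibitor, which damps weak triggers, checking first that the blank stays flat.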